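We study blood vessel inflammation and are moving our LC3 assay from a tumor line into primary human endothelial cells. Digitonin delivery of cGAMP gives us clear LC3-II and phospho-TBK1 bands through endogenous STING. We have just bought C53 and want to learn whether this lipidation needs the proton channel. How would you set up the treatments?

The customary design gives inhibitor and agonist together and treats preserved phospho-TBK1 as proof of selectivity. However, C53 given that way can stall STING in puncta short of the Golgi, where it still signals. Lipidation could vanish simply because STING never reaches the right membranes. Evidence for this comes from few cell lines and labs disagree, so test it in your endothelium.

1. Fix cells 0, 30, 60, 90 and 120 minutes after cGAMP, and stain STING and GM130.
2. Divide Golgi-overlapping STING intensity by total STING intensity per cell. Find the peak that precedes LC3 puncta.
3. For the experiment, deliver cGAMP in digitonin buffer for 5–10 minutes and restore medium without C53.
4. **Add C53 at that peak** and leave it on. Waiting two hours is too late, as lipidation has saturated.
5. Lyse two hours after stimulation, alongside cGAMP-only, C53-only and simultaneous controls.
6. Verify Golgi entry and exit on parallel coverslips by confocal microscopy.

Loss of LC3-II with transport intact gives pharmacological support for channel dependence.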